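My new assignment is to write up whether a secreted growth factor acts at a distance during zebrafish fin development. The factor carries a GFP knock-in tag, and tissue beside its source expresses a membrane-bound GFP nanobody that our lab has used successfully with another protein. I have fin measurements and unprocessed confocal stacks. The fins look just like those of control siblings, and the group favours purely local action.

Success with another protein does not show that our nanobody catches this one. I need to see GFP accumulating on the trap tissue. Failing that, I will express the factor's own binding receptor isoform there, confirm capture, and compare ligand in target cells matched for stage and distance from the source. This works for worm EGL-17, though it misplaces only about half the target cells. It is unproven for our factor and unsuitable for contact-only delivery, so I must measure depletion and check for unwanted receptor signalling before interpreting normal fins.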